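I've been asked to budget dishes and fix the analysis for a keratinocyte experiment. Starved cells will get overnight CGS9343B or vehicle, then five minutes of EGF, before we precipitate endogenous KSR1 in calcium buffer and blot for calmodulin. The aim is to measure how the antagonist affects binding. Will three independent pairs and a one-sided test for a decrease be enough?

Before counting dishes, I notice that the test assumes a direction, although the drug acts on a response whose own direction we haven't measured. Stop a signal that assembles a complex and there will be less of it. Stop one that takes it apart and there will be more.

EGF could be the second kind. In fibroblasts overexpressing KSR1 it quickly dislodges calmodulin, and CGS9343B prevents this while sparing resting binding, a difference that persists through the pull-down. Keratinocytes with normal KSR1 levels may differ, but if they behave alike, no number of replicates would let our one-sided test detect the effect.

So my first four dishes go to EGF alone, for 0, 1, 5 and 10 minutes, to find which way binding moves and when it settles. Then I need at least twelve: vehicle and drug, with and without EGF, on three independent days. I'll divide calmodulin by precipitated KSR1, set resting vehicle to 1, and compare the stimulated-minus-resting changes between treatments with a two-sided test.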